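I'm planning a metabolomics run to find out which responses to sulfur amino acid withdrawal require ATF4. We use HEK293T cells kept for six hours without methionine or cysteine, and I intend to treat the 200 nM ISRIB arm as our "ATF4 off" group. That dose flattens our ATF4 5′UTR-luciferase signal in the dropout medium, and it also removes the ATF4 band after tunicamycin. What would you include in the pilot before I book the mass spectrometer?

Make the pilot a test of whether ATF4 protein is really off in your starved cells. A flat reporter can coexist with a partly suppressed ATF4 band in this medium. You could therefore label a metabolite change ATF4-independent when leftover ATF4 is driving it.

Grow replicate dishes in full medium, dropout medium and tunicamycin, each with or without ISRIB. At six hours, collect both luciferase lysates and immunoblot samples. First see how far starvation lifts the reporter, since flattening a small rise proves little. Then calculate the fraction blocked, (S − I)/(S − U), from the stressed, inhibitor-treated stressed and unstressed signals, respectively. Keep the two assays' answers separate, and trust each only if S − U clearly exceeds replicate variation.

Let the blot decide the group's label. If the tunicamycin response is blocked but starvation leaves an elevated band, the drug is active and the arm is "ATF4 reduced." Titrate to see whether suppression levels off. This behavior is documented at only one dose in one line, and its magnitude is unknown.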